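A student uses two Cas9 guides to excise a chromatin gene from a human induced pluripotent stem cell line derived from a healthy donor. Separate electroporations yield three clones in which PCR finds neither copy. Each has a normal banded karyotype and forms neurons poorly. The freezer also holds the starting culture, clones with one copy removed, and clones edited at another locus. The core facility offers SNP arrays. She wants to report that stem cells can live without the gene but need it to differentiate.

**Question 1. Why do three matching clones fall short of supporting her claims?**

The donor's homologous chromosomes differ at many sites. Editing can make a long stretch homozygous, which is called loss of heterozygosity (LOH). If cells tolerate the deletion only after such a change, every surviving clone will carry it, however independently it was made. The newly homozygous variants could also explain the poor differentiation. Neither deletion PCR nor banding detects copy-neutral LOH.

**Question 2. How should she check the clones?**

She should first tally attempts and recovered clones. Rare knockouts are a warning, although plentiful ones guarantee nothing.

The decisive step is to run the starting culture, every knockout and both kinds of control on the array. Keeping only markers heterozygous in the starting culture, she plots B-allele frequency, roughly B signal / (A signal + B signal), along every chromosome. Stretches that move from 0.5 to 0 or 1 mark LOH.

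She then reads the log R ratio, which stays near zero for copy-neutral changes, falls with losses and rises with gains. Short tracts can lie between probes, so she also sequences heterozygous sites flanking the cuts.

Finally, she compares boundaries and retained haplotypes. Equally frequent LOH in controls points to the editing procedure. LOH found only in knockouts, especially with one haplotype retained, suggests selection, though three clones can agree by chance.

**Question 3. What may she conclude?**

Knockouts with intact heterozygosity and no other suspect changes show that the gene is dispensable under her culture conditions. If all have extensive LOH, they establish viability only in that altered background.

She can then test essentiality by shutting off a covering copy in verified heterozygous cells and sequencing any survivors. For differentiation, she can compare each knockout with its own add-back. Rescue demonstrates a role in that clone, but leaves open whether the original line could survive the deletion.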